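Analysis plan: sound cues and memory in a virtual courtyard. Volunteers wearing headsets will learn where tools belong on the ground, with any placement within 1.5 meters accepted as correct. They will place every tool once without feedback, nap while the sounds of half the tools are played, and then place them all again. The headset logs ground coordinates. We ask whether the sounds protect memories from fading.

The primary outcome will be drift, the distance between each tool's pre-nap and post-nap placements: sqrt((x2 − x1)² + (y2 − y1)²). Loose training leaves people remembering slightly wrong spots, which the sounds presumably reactivate. Distance from the true spot discards direction, so it can hide stabilization even after baseline adjustment.

After excluding baseline guesses, we will confirm, with conditions pooled, that drift averages below final distance from the true spot for most volunteers. Otherwise, accuracy becomes primary. We will test each volunteer's uncued-minus-cued difference against zero at group level, reporting both scores because drift's greater sensitivity remains tentative.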